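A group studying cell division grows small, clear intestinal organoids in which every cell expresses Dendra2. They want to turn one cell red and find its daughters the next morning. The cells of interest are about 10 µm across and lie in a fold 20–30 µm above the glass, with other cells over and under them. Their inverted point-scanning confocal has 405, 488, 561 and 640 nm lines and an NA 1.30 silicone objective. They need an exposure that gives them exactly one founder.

Begin with how red protein accumulates. Let A(z) be the beam's area at distance z from focus. A beam of power P has intensity P/A(z). At 405 nm, conversion per molecule is proportional to intensity, so conversion summed over a plane is proportional to (P/A) × A = P. Planes outside the focus therefore convert too, creating false founders. Reducing P dims everything without changing this geometry.

In primed conversion, blue light creates an intermediate lasting milliseconds, and red light converts it. Without saturation, the local rate follows the product of the intensities, so the sum over a plane follows P(blue) × P(red)/A(z). This falls away from focus, especially at high NA. The model is only a probable explanation, but with visible red light no beam-separating optics are needed.

The procedure follows from this.

1. Keep the NA 1.30 lens and choose cells near 20 µm deep, preferably within 50 µm. Expect a zone roughly 4–8 µm thick over that range.
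2. Measure 2–4 µW of blue and 1–2 mW of red at the sample, about 1:500. These settings are for 473 and 635 nm, so verify confinement with your 488 and 640 nm lines on a spare organoid.
3. Scan at about 2 µs per pixel, since slower scanning widens the zone.
4. With both lasers on simultaneously, scan a 4–5 µm circle in the cell's center for several seconds to a minute, checking at 561 nm between bouts.
5. If the mark is faint, scan longer or repeat after half an hour. More blue power bleaches Dendra2.
6. Inspect side views of a z-stack to confirm a single red cell.

The widths are estimates from gels, and evidence in living tissue is thin. Use spare organoids to find the shortest exposure still visible next morning, and check that marked cells divide normally.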